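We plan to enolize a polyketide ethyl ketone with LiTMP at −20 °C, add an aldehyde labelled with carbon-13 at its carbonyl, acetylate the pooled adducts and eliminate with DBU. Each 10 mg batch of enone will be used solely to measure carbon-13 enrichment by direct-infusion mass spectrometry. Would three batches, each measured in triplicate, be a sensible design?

Your route sends a mixture of intermediates through one final reaction, and in such routes the way the mixture forms can decide which product isomers emerge. With ketones like yours, enolization above −30 °C can leave about a quarter of the enone as Z, probably by changing the proportions of aldol diastereomers.

For that to mislead you, though, your measurement would have to respond to geometry. The E and Z enones have the same formula and take their label from the same aldehyde, so any blend of them gives the same enrichment.

Go ahead with three batches as planned. Run unlabelled enone to correct for natural isotope abundance, average the three readings for each batch, and report the mean and spread of those batch averages.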